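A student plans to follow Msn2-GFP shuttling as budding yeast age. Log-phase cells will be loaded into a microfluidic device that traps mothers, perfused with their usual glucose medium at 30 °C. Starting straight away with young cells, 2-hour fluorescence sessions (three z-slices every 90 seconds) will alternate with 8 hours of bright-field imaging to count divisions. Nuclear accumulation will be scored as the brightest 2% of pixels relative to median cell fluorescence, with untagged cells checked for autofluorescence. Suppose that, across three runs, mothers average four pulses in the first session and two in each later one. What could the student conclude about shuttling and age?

Your first session differs from the later ones in two ways: the cells are younger, and they have just been loaded. Transfer from a flask can bring a temperature shift, a brief change in glucose supply, pressure and confinement. Msn2 responds to such disturbances within minutes and can keep pulsing while cells adapt. Using the usual medium helps, but does not remove the handling. Only two extra pulses in two hours would explain the whole difference, which is quite plausible for mild stress. Following the same mothers across three runs does not cancel this, because loading always coincides with youth.

The shape of the result points the same way. Sessions begin at about 0, 10, 20 and 30 hours, so the entire drop occurs within roughly the first six or seven divisions of a lifespan of about 25. Nothing then changes as the mothers become old. An early age effect is possible, but settling into the device explains a single drop and plateau more simply.

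Rising autofluorescence or changing cell geometry could also hide pulses from the score. Those effects should worsen progressively, though, so they fit the plateau poorly, and your untagged cells address the first.

The student could not conclude that shuttling declines with age. The likeliest reading is a loading response followed by a steady rate of about one pulse per hour. Let cells settle for a few hours, confirming that pulsing has stabilised, or compare old mothers with young cells born in the device and imaged in the same session. I would expect those young cells to show about two pulses too.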